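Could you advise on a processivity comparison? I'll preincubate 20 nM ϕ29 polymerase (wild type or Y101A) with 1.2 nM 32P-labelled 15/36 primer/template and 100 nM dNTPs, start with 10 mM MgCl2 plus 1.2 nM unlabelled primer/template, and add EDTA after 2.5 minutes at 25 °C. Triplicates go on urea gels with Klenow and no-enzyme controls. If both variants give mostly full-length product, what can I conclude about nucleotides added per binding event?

Imagine that Y101A actually falls off every few nucleotides, yet gives full-length product. The step that would allow this is the trap. You have 20 nM polymerase and only 2.4 nM total DNA after the challenge, so even at one enzyme per DNA, about 17.6 nM remains free. A released labelled primer can promptly bind another polymerase. Even if only a fifth of the enzyme were active, it would still exceed the DNA.

With nanomolar free enzyme, rebinding should take roughly seconds, so 2.5 minutes allows many rounds to complete just 21 nucleotides. The no-enzyme lane cannot reveal this. Klenow might also finish by rebinding, and if it gave short products, that could simply reflect slow synthesis at 100 nM dNTPs.

Mostly full-length product would therefore show that both variants can finish this template, but would not establish nucleotides added per binding event or equal processivity. Use a large excess of trap over enzyme, starting at roughly 2 µM unlabelled primer/template, and raise the dNTPs so the trap cannot deplete them. Verify that mixing the trap with labelled DNA before adding enzyme abolishes extension. Full-length product would then indicate at least 21 nucleotides per binding event, and distinguishing highly processive variants would need a much longer template, such as primed M13.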